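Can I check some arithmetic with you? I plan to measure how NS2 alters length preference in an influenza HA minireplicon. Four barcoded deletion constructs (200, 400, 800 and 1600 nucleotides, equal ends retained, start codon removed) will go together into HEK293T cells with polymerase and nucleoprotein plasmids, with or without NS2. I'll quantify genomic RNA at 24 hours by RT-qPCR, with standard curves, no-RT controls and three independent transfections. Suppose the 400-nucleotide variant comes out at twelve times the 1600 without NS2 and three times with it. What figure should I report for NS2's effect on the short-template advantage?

Let's see, the short-template advantage is already a ratio, 400 over 1600, so the effect of NS2 is a ratio of those ratios. You have 12 without NS2 and 3 with it, and 12 divided by 3 is 4. On a log2 scale, the advantage falls from about 3.6 to 1.6, a drop of 2.

I do wonder about having just one deletion junction for each length. But the same constructs go into both conditions, so a junction that makes one template inherently better or more stable cancels out, as does a constant difference in plasmid input or detection. To mislead you, a junction would have to respond specifically to NS2. Your constructs all keep the terminal promoter sequences and lack the start codon, so there is no particular reason to expect that, and the 200 and 800 variants will show the wider length trend anyway. I wouldn't change the figure for it.

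For the uncertainty, calculate the log of the 400-to-1600 ratio in each sample, take the difference with and without NS2 within each independent transfection, and back-transform the mean and its confidence interval. Give the 12 and the 3 alongside, so that readers can see the shorter template still wins.

Report that NS2 reduces the advantage of the 400-nucleotide template over the 1600-nucleotide template fourfold, from 12-fold to 3-fold, which is a 75% reduction in that ratio.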